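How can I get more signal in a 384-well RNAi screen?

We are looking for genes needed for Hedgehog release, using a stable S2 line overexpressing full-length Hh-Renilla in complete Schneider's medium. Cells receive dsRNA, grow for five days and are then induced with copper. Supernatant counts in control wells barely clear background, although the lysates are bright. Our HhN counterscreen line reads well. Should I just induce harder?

Try feeding the cells cholesterol first. They cannot synthesize it, and each Hh molecule needs it for the self-cleavage that produces the mature protein. Serum can fall short during overexpression, so stronger induction may simply put more luminous precursor in the endoplasmic reticulum. HhN skips this reaction.

Add water-dispersible cholesterol at 1× (4 µL of 250× stock per mL) when you restore complete medium after dsRNA uptake. Keep it there through the five days, then induce for 36 hours in fresh supplemented medium with 100 µM copper sulfate. Treat the counterscreen identically.

Before committing the library, test 0, 0.5×, 1× and 2×, plus carrier alone if available. Pool wells, blot lysates for the signalling domain, and divide the processed band near 56 kDa by the sum of that band and the precursor near 80 kDa. Screen at the lowest well-tolerated dose where this fraction levels off. If supply was the problem, cleavage and the medium-to-lysate ratio will rise for full-length Hh, with no gain in HhN release.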